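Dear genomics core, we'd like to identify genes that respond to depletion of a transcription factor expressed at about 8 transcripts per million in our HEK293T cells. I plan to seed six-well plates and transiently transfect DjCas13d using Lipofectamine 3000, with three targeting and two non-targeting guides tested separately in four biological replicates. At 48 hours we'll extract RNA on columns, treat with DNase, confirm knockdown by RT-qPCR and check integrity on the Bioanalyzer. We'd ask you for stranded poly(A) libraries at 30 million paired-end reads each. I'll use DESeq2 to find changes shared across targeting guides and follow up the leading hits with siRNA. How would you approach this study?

Let's start with what could change expression other than losing the transcription factor. Once Cas13 binds its target, it can also cut bystander RNAs. That would be awkward here, because all three targeting guides could share the damage while the non-targeting guides showed none. However, collateral cutting tends to scale with target abundance, and 8 transcripts per million supplies little activating RNA. DjCas13d also tends to be comparatively restrained, though findings on its collateral activity with abundant targets vary from lab to lab. The Bioanalyzer would reveal only gross degradation, but the siRNA follow-up tests the leading hits by an independent mechanism, so we have little reason to redesign around this risk.

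Next we should consider delivery. Untransfected cells dilute the response, and lipid and plasmid cause some stress of their own. HEK293T cells usually transfect well enough to make sorting unnecessary, and the non-targeting wells experience the same stress. RT-qPCR will tell us whether the bulk population is depleted before we pay for libraries. Sequence-specific off-target effects are unlikely to recur across three separate guides.

What about timing? A stable protein could outlast its message, while a short-lived one could leave time for secondary responses. Nothing here suggests unusual stability, so 48 hours is a sensible compromise. Because we want responsive genes rather than direct binding targets, secondary responses still count, although a short hit list would not prove that the factor does little.

Finally, we can check depth. As a rough estimate, 30 million read pairs should give a few hundred counts for a typical-length transcript at this abundance. That is adequate for the factor itself and for moderately expressed responders, and stranded poly(A) libraries suit both.

I would go ahead as planned. I am fairly confident that the remaining risk is mainly missing weak or slow responses, and that hits shared across guides and reproduced with siRNA will reflect depletion of the factor.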